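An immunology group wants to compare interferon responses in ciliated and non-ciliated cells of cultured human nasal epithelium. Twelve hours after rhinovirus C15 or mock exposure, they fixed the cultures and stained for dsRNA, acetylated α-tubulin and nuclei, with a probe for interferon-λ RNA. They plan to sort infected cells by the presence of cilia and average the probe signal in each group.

**1. What could go wrong?**

Infected ciliated cells can lose apical tubulin by 12 hours while retaining the lineage marker FOXJ1. Their interferon signal would be credited to non-ciliated cells.

**2. How should cells be grouped?**

Co-stain for FOXJ1 and place positive cells in the ciliated group before averaging, regardless of tufts. Record cilia separately as something infection changes.

**3. Is this pattern universal?**

It may not be, as labs report mixed findings. Check whether infected FOXJ1-positive cells lack tufts more often than their counterparts in donor-matched mocks.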